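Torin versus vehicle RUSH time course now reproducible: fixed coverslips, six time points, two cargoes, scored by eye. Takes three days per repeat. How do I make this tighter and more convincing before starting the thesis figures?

The biggest gain will come from replacing scoring by eye with a blinded, automated measurement. Co-stain for GM130, use it to make a Golgi mask in CellProfiler or Fiji, and measure the background-subtracted fraction of each cell's cargo within it. Keep acquisition settings fixed and unsaturated, choose fields in the Golgi channel, and apply one expression window throughout. Try this on your existing samples first, since they may already give you the figures. If they lack a Golgi marker, have a colleague code the files and rescore them blind.

Aim for about 100 cells per time point and condition, across three or four independent repeats. Extract a half-time from the rising phase of each repeat, then compare Torin and vehicle as pairs, with the repeat as your n. Show the curves, the individual half-times and the effect size with its confidence interval, alongside identically scaled images.

To cut the labour, move to glass-bottom 96-well plates and run both cargoes together with duplicate wells. Stagger the biotin additions so that every well is fixed at once, while keeping total Torin exposure equal. That tightens the timing and leaves you one staining run. If you have no suitable microscope for plates, the same schedule works with coverslips.

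For controls, blot for phospho-S6K and phospho-4E-BP1 to confirm inhibition, and include a no-biotin sample to check retention. Torin reduces translation, so compare starting cargo levels and test whether cycloheximide alone mimics the effect. Check Golgi area and position too, because a change in either can look like altered transport. A second inhibitor such as AZD8055 supports an on-target effect, while rapamycin or Raptor depletion helps implicate mTORC1.

Finally, I'd confirm the main result with a different release mechanism. Both cargoes depend on biotin uptake and unhooking, so any effect of Torin on those steps would look like altered export. To check, fuse one cargo to self-aggregating FKBP and release it with 50 µM SLF. Claim a general export effect only if this and an untriggered cargo, such as endogenously tagged ERGIC-53, agree with RUSH. That will persuade an examiner more than extra time points. Endo H resistance, if a cargo is suitably glycosylated, or live imaging can check your RUSH readout, but both still include the release step. Settle the analysis settings before running the final repeats.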